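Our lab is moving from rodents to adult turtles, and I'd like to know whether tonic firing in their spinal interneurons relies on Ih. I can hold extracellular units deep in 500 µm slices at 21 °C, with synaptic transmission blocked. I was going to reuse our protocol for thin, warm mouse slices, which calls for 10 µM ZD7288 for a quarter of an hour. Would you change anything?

I would lengthen the application considerably. Thick adult cord at room temperature can need 70–90 minutes before ZD7288 eliminates most of Ih, so continued firing at 15 minutes tells you little. Budget for 90 minutes, read the rate over the last five, and run vehicle for just as long.

That estimate is tentative and may not transfer to turtles. Patch a few equally deep interneurons at your temperature and flow, and evoke Ih repeatedly with 1.5-second steps from −60 to −130 mV. Adopt the exposure at which the current is nearly gone and has stopped shrinking.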